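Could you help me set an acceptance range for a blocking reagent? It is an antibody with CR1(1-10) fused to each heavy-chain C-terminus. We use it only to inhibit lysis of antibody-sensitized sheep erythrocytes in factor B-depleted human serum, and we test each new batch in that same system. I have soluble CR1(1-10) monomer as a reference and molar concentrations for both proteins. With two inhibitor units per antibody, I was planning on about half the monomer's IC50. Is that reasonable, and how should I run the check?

Go ahead with your twofold expectation, and start with an acceptance range of about 1 to 3 for the potency ratio.

Counting units goes wrong when these fusions are tested in the alternative pathway. There they can be roughly 6 to 12 times as potent as the monomer, probably because the tethered units bind neighboring C3b molecules. Your serum lacks factor B, so alternative-pathway convertases cannot form, even as an amplification loop. You are measuring the classical pathway, whose convertases are built on C4b and where your format behaves about additively.

1. Express both concentrations as moles of intact protein, counting each fusion molecule once.
2. Titrate fusion and monomer on the same plate, with the same cells and serum dilution. Extend both series far enough to capture the upper and lower plateaus.
3. Include wells without inhibitor and wells without serum to define uninhibited and background lysis. Run the parent antibody too, which should not inhibit.
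4. Fit the curves and calculate R = IC50(monomer) / IC50(fusion). Expect R near 2, which makes the gain per CR1 unit, R/2, about 1.
5. Apply the 1 to 3 range provisionally. It is a judgment that allows for assay noise, and it has no lot history behind it.
6. If R is low, check for an overestimated fusion concentration or inactivation. If it is high, check for a degraded reference, a concentration error or aggregation.
7. Once you have independent runs of verified batches, replace the range with the mean of log R plus or minus three standard deviations, converted back to ratios.

A passing batch has the classical-pathway blocking activity you need. You can plan your working concentrations around half the monomer's molar IC50 and refine them from the fitted curve.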